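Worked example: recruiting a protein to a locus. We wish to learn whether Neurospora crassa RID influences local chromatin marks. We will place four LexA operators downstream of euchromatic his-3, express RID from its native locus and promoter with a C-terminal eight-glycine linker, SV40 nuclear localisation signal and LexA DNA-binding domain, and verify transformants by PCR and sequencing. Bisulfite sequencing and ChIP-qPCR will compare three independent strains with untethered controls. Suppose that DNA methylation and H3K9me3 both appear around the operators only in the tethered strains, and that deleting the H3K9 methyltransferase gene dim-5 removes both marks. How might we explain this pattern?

In a growing hypha, the fusion enters the nucleus and repeatedly binds the operators, holding RID near otherwise euchromatic nucleosomes. The linker and LexA domain might impair RID, but that would most readily produce no effect. To mislead here, the appendage would have to create heterochromatin itself, which is unlikely for a bacterial DNA-binding domain routinely used as a neutral tether.

The history of the nuclei also matters. During a cross, RID could mutate the region, leaving AT-rich DNA that attracts both marks without further recruitment. These strains are sequence-verified transformants, however, and no sexual passage is involved, so that explanation has little support.

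If RID were methylating the DNA directly and H3K9me3 followed, methylation should survive the loss of DIM-5. Its disappearance places H3K9me3 upstream.

The likeliest explanation is that tethered RID, directly or through partners, recruits or stimulates the DIM-5 complex. The resulting H3K9me3 binds HP1, which brings in the DNA methyltransferase DIM-2. Recruiting RID is thus sufficient to nucleate local heterochromatin through the established pathway, with no need to invoke its own methyltransferase activity. Deleting dim-2 should remove the DNA methylation while leaving H3K9me3.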